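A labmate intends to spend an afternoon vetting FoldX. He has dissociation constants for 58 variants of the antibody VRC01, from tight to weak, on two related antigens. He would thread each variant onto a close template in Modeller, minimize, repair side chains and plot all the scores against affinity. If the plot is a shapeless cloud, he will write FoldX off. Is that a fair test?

No. On these VRC01 complexes, FoldX correlates with affinity about twice as well when Rosetta builds the models, even with minimization and repair matched. He should make 10 to 20 models per variant in each program, prepare them identically, including RepairPDB, and average the scores. Next he should correlate those averages with ΔG = RT ln Kd, one antigen at a time, and bootstrap over variants for an interval on the difference between builders. If the gap is clear, he should adopt builder and score together, confirming the pair on held-out variants.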